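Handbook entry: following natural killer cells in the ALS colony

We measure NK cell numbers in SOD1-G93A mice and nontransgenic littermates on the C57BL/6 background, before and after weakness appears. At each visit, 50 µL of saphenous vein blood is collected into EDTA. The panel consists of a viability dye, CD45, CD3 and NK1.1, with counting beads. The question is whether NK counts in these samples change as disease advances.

Use the standard CD45+CD3−NK1.1+ gate. It can mislead in diseased spinal cord, where microglia and macrophages may express NK1.1 themselves. Reports on that differ, and anyone working with cord should check it with lineage markers. These samples are blood, which contains neither microglia nor tissue macrophages, and the problem has not been shown there. The existing panel is suitable.

1. Mix each tube promptly and reject clotted samples, because clots trap cells and lower the count.
2. Transfer the same measured volume from every sample. The final concentration depends on knowing this volume accurately.
3. Apply Fc block, then the stains. Blocking reduces antibody binding through Fc receptors.
4. Lyse the red cells and add a known number of beads without washing. Skipping the wash avoids cell losses that the beads would not reflect.
5. Acquire both genotypes in the same session with single-stain controls, so that instrument drift and spillover do not resemble a disease effect.
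6. Select live CD45+ singlets with lymphocyte scatter. This removes debris, aggregates and most granulocytes and monocytes.
7. Gate CD3−NK1.1+ events, placing the boundary with a fluorescence-minus-one control. Excluding CD3 keeps NKT cells out of the total.
8. Calculate cells per microlitre as (NK events ÷ bead events) × (beads added ÷ microlitres of blood stained). Absolute counts matter because percentages shift whenever other leukocytes change.
9. Compare genotypes over time with a model that accounts for repeated sampling, since visits from one mouse are not independent.

Report the result as circulating NK cells per microlitre of blood.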